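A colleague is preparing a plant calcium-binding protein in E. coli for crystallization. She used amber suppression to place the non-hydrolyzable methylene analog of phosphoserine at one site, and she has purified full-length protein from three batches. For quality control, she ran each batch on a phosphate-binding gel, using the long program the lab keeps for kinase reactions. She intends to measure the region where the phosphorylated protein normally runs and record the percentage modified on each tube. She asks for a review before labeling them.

Most people would first run the gel until the serine and phosphoserine forms separate, then look for the analog between them. Its higher second pKa seems to predict weaker binding to Phos-tag. Yet the analog form can run far above both, and a long run can spread it into a diffuse band. Her measurement could therefore make a good batch look poor. She should repeat it with a shorter run.

1. Prepare serine, phosphoserine and analog standards of this protein in E. coli. Load them beside the batches and a preparation grown without analog.
2. Start with an 8% Phos-tag gel at 25 mA for about 100–120 minutes. Choose the shortest time that leaves the analog standard compact and well separated. This choice matters most, and if the band smears, cutting the time is the first remedy.
3. Let serine and phosphoserine run together. If she needs to tell them apart, that belongs on a second, longer gel.
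4. Blot the entire resolving gel. Score the high band that matches the analog standard and is absent without analog.
5. Calculate upper / (upper + lower) from the band intensities. Titrate the analog in later cultures, expecting some lower band to persist.
6. Check that the bands merge on ordinary SDS-PAGE. If the host might phosphorylate native sites, add wild-type protein from the same cells to the Phos-tag gel.
7. Confirm the residue by tandem mass spectrometry, searching for the analog, phosphoserine, serine and glutamine. Dephosphorylation can leave serine, and near-cognate readthrough can insert glutamine, so full-length product does not prove incorporation.

The evidence for this band order is narrow, and its mechanism is not established. She should expect the analog to run highest, but let her own standards settle the spacing before she labels any tubes.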